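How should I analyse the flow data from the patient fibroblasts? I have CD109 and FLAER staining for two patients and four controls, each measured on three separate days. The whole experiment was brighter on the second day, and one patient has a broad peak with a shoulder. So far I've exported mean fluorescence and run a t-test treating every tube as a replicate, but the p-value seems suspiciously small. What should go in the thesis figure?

Plot one point per person, summarising their three days. Your p-value is too small because repeated tubes from the same person are not independent: you have two patients and four controls.

Gate live single cells consistently and export median fluorescence, which is less sensitive to tails. Subtract the matching unstained or FMO background, average duplicate tubes, and divide each value by the geometric mean of that day's four controls. This should remove the brighter second day, provided everyone was run each day. Then take each person's geometric mean across days.

For each marker, show representative histograms from one day with a negative control, beside the normalised plot. Display daily values as faint symbols behind each person's summary, and label the patients separately.

Show the shoulder, because a median can hide it. Check whether it recurs on all three days, appears with both stains, and survives tight singlet and size gating. If so, report the percentage of cells in it, using a gate set from each day's controls.

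I would report each patient as a percentage of control, alongside the control range, without a p-value. A rank test cannot reach two-sided significance with two versus four. If a test is required, use log values in a mixed model with group and day fixed and person random, and call it exploratory.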